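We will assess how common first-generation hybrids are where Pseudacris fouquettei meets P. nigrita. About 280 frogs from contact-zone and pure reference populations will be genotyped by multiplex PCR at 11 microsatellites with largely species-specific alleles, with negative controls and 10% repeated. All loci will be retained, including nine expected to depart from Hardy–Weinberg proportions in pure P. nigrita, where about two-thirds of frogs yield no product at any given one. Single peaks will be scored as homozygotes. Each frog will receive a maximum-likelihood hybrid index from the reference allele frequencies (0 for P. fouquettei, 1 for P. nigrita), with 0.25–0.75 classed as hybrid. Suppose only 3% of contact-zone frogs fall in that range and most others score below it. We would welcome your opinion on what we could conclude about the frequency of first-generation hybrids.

Departure from Hardy–Weinberg proportions need not itself spoil a hybrid index, but the cause matters here. Failure in two-thirds of pure P. nigrita points to null alleles, at a frequency of roughly 0.82, the square root of two-thirds. Poor DNA is a less likely explanation if the other two loci amplify well.

A first-generation hybrid would therefore inherit an invisible P. nigrita allele at about seven of those nine loci. Its P. fouquettei allele would still amplify, and you would score it as a homozygote. Only three or four of its 22 scored alleles would look like P. nigrita, giving an index of roughly 0.17 instead of 0.5. Reaching 0.25 requires about four of the nine loci to reveal their P. nigrita allele, which would happen in fewer than roughly one in ten such hybrids. Repeats and negative controls would not expose this.

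You therefore cannot conclude that first-generation hybrids are rare. Most would fall below 0.25, among apparent P. fouquettei and backcrosses, so the 3% is neither an estimate nor an upper limit. Check whether the low scorers are heterozygous for species-specific alleles at both reliable loci, then estimate hybrid classes with a model allowing null alleles, ideally confirmed with redesigned primers or diagnostic SNPs.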